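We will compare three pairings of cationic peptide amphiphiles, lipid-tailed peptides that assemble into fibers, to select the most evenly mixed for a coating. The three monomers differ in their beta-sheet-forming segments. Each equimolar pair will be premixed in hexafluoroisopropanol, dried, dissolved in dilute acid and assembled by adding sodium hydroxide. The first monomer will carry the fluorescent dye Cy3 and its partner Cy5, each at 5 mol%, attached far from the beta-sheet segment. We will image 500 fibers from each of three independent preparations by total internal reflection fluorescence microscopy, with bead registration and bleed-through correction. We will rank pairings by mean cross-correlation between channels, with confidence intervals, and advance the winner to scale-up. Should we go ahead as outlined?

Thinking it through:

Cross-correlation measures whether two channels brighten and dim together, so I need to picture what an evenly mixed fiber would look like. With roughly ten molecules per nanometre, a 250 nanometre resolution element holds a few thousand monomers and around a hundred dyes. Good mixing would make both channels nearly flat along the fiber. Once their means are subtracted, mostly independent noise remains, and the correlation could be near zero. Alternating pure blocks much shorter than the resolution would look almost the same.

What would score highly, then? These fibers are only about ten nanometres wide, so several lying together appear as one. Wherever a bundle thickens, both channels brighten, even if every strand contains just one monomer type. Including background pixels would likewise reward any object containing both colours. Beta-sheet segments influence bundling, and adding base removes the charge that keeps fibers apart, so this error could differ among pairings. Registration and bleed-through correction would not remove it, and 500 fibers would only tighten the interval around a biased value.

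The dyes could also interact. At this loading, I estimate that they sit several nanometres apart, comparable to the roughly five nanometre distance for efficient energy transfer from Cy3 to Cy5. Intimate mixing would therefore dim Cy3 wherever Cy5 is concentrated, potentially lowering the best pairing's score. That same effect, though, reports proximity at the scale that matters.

But proximity of what? Any fluorescence score follows only the labelled molecules, whereas the coating depends on the unlabelled majority. Attaching Cy3 to one monomer and Cy5 to its partner makes two new amphiphiles, whose preferences might differ from their parents'. Exchanging the dyes should leave the answer unchanged if they are passive, and the plan never tests that.

I could argue either way about sparse, remote labels. It took experiments, and the evidence is still limited, to show that the swap can alter the correlation and its spread, even at 5 mol%, with no dependable direction. Energy transfer would rely on those same conjugates.

I would therefore rank unlabelled mixtures, which also avoids the bundling and quenching artefacts in the images. Once assembly has plateaued, measure how far circular dichroism departs from the weighted sum of the pure fibers, and whether the two monomers' hydrogen/deuterium exchange kinetics converge. Advance the pairing that both favour, and use images as support only if both dye assignments agree. I would trust that ranking qualitatively.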